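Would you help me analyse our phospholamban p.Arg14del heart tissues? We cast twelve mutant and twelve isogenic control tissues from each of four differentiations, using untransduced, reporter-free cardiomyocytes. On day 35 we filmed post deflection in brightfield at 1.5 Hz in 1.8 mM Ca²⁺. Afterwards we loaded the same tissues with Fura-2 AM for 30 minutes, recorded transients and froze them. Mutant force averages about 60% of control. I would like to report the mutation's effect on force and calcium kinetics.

You can compare the two genotypes directly. Such comparisons can mislead when tissues express a sensor such as GCaMP throughout culture, because prolonged Ca²⁺ buffering may strengthen mutants and weaken controls. Your tissues grew without a reporter, and you recorded force before adding dye, so no indicator could have altered those forces. The experiment needs no additional arms.

1. Convert deflection to active force using the calibrated post stiffness. Average several steady beats to obtain one value per tissue, and apply the same exclusion rules to both lines, including failure to follow pacing.
2. Plot every tissue by genotype and differentiation. Check that the difference appears across batches and is not driven by one poor preparation.
3. Calculate R = mean mutant force / mean control force, and report 1 − R as the deficit. Your current averages give about 40%.
4. Obtain a confidence interval from a model of log force that accounts for differentiation and for tissues sharing a cell preparation. Exponentiate the genotype contrast and its limits. If the ratio's limits are L and U, the deficit's limits are 1 − U and 1 − L.
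5. Give absolute forces too, along with force per cross-sectional area if tissue widths differ.
6. Subtract background from each Fura-2 channel and form the 340/380 ratio. Extract diastolic ratio, amplitude, time to peak, decay constant and time to 80% decay. The last can reveal slow late recovery that the other measures miss. Compare genotypes using the same batch structure.
7. State the loading conditions, since Fura-2 buffers some Ca²⁺ during the recording itself, and confirm that loading was comparable between lines.

Report the force deficit and its interval as the mutation's effect in this isogenic pair at day 35, under your stated pacing and calcium conditions.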